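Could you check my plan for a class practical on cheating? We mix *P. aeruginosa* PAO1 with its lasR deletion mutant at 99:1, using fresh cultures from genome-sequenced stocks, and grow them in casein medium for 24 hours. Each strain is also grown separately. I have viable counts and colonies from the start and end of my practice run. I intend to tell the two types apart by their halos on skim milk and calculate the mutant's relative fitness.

A hasty count would get the mutant's starting frequency wrong, because at 1% a sample of a hundred colonies can easily contain none. Score enough colonies and your plan will work.

Halos become misleading when populations evolve on casein over many transfers, giving rpoS mutants time to spread. Those clear milk while exploiting the aminopeptidase that other cells secrete. You have two verified strains growing together for a single day, so new mutants should be a negligible share. A halo identifies your wild type, and you can proceed as usual.

1. Patch randomly chosen colonies from both time points onto quarter-strength LB agar with 4% skim milk. Leave enough room that a neighbor's clearing cannot hide a negative, and put both parent strains on each plate.
2. Incubate at 37°C for 18 hours and score against the parents. Aim for a few dozen negatives per sample. Since that means thousands of colonies at the start, you can instead obtain the starting numbers from the viable counts of the separate inocula and the volumes mixed.
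3. Multiply total CFU by the halo-negative fraction to get mutant CFU. The remainder is wild type.
4. Calculate m = ln(final CFU/initial CFU)/24 hours for each strain in the mixture, and then w = m(mutant)/m(wild type).
5. Calculate m for the separate cultures too. The mutant qualifies as a cheater if it grows poorly by itself and has w above 1 in company.
6. Work out w for each independent flask, and report the mean with a confidence interval. Plates from the same flask improve that flask's estimate but are not biological replicates.

Your students can report the halo-negative fraction directly as the lasR mutant's frequency.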